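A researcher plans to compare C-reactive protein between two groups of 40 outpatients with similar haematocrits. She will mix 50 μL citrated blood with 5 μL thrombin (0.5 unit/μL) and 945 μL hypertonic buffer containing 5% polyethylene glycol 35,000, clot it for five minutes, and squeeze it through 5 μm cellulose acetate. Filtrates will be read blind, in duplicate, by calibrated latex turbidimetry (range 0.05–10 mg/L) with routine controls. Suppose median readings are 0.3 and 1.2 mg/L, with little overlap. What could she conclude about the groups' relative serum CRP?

Latex CRP assays were developed for serum or plasma, and they rely on the protein staying soluble and recognisable in a sample that doesn't itself aggregate the beads. Your filtrate is an unusual sample, so it is worth asking whether it keeps those properties.

The first question is whether CRP reaches the filtrate. It is a stable, soluble pentamer of about 115 kDa that remains in serum when blood clots. It is far smaller than 5 μm pores, and cellulose acetate binds little protein. Polyethylene glycol at 5% preferentially precipitates very large proteins and complexes, so I would not expect much loss of dilute CRP, especially with citrate limiting its calcium-dependent binding. A constant fractional loss would also cancel in your comparison. To create this difference, recovery would have to differ about fourfold between groups handled identically.

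The second question is whether the polymer or salt alters agglutination. Polyethylene glycol can enhance it and high salt can weaken it, but the sample is normally diluted many times over in assay reagent, and both groups receive the same buffer. That could shift the absolute calibration somewhat. A shared additive background would tend to shrink the ratio, and neither effect would plausibly produce two barely overlapping groups.

The dilution also works out comfortably. Your medians are 6 and 24 times the lower limit and well below the upper one. Correcting for the twentyfold dilution gives 6 and 24 mg/L of citrated blood, and similar haematocrits mean that the conversion to serum is much the same for both groups.

You can conclude that the second group has substantially higher serum CRP, with a median about four times that of the first. Assuming a haematocrit near 40% and the usual one-tenth volume of citrate, the serum medians would be roughly 11 and 44 mg/L. You would need some paired serum measurements to report those absolute values firmly, but the relative conclusion stands.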